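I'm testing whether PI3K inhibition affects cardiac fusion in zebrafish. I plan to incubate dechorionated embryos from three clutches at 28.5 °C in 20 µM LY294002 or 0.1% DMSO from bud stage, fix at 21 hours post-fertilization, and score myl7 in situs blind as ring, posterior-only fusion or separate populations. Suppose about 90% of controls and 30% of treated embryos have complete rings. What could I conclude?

Let's ask what a myl7 stain tells us. It shows where the cardiomyocytes were at the moment of fixation. Normally the two populations approach the midline, join posteriorly at about 18 somites, and close anteriorly into a ring at about 20 to 22 somites. Our two abnormal categories are therefore also the normal appearances of slightly younger embryos.

Now imagine that PI3K has no particular role in fusion, but the drug slows the whole embryo. Somites form about every half hour at this point, and at 21 hours the controls have had rings for only an hour or so. A lag of roughly one to two hours would put many treated embryos before ring closure. Over eleven hours of exposure, that requires just 10 to 20% slower development, which is quite plausible for 20 µM LY294002 given the roles of its targets in growth and metabolism. We could get 90% versus 30% from delay alone, and blind scoring across three clutches would faithfully reproduce it.

Even if the defect proved real, we would have to consider that LY294002 also inhibits mTOR and CK2 in this concentration range. That affects which target we credit, but timing is the more immediate problem.

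As planned, we could conclude only that treated embryos have fewer complete rings at 21 hours. We could not distinguish a fusion defect from general delay, and delay may well account for part of the gap. We should count somites and fix each group at the same stage, say 22 somites, letting treated embryos develop longer as needed, and add a later sample to see whether their rings close. If the difference vanishes with stage matching, it was delay. If it persists, we have a fusion defect, which we can tie to PI3K with reduced phospho-Akt and a more selective inhibitor or dominant-negative PI3K.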